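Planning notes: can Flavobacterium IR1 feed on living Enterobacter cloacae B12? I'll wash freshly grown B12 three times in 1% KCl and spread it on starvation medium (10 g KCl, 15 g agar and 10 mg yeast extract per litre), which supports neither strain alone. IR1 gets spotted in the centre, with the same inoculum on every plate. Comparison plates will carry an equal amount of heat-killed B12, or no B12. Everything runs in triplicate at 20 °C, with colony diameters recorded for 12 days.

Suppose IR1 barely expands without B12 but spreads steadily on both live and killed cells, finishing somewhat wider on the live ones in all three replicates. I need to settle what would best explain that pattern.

The first thing to weigh is whether the live lawn is really alive, since IR1 could scavenge cells that lysed during washing or starvation. A 1% KCl wash is about 134 mM and osmotically mild, the plate has the same salt concentration, and Enterobacter generally tolerates starvation well at 20 °C. Some cells will die over 12 days, but that fraction would have to feed IR1 better than an equal lawn that was entirely dead from the start. That is unlikely. Three washes also leave little spent medium, and the no-B12 plates show that the agar and trace yeast extract cannot sustain expansion.

Heating does more than kill, however. It aggregates proteins, destroys some labile nutrients and releases solutes that can be washed away or diffuse into the agar. It may also change the surface over which IR1 glides. These effects could easily account for a modest difference in diameter, although steady spreading on killed cells shows that they remain usable food. A surface effect alone is a poor explanation for 12 days of expansion on a medium that cannot support growth.

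The best explanation is that IR1 obtains nutrients from living B12, consistent with predation, and can also scavenge dead cells. The somewhat wider colonies on live prey plausibly reflect better-preserved nutrients, so they need not mean a preference or a higher yield. To demonstrate the killing directly, compare viable B12 counts in equal agar plugs from behind the IR1 front and from untouched lawn.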